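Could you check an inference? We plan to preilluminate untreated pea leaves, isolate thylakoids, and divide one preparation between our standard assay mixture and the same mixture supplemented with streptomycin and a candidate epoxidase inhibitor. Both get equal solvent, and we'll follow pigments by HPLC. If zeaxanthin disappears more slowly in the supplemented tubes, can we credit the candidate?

Solvent effects are the usual objection, but you have matched those. What catches my eye is an added blocker that might touch a second process and distort the attribution. Catalase, used to remove honey's peroxide, also weakens its antibacterial methylglyoxal, so peroxide's share gets overstated.

In leaves, streptomycin does slow epoxidation, even with unchanged Fv/Fm and a nuclear-encoded enzyme. That appears to be indirect, perhaps following interrupted photosystem II repair, and it involves treating intact tissue.

Your leaves never meet the drug. It arrives after isolation, and streptomycin doesn't inhibit epoxidation in isolated thylakoids. You can therefore read the assay normally. Compare the rates of zeaxanthin loss across replicate preparations, and take a reproducible slowing as evidence that your candidate inhibits epoxidation in this system.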